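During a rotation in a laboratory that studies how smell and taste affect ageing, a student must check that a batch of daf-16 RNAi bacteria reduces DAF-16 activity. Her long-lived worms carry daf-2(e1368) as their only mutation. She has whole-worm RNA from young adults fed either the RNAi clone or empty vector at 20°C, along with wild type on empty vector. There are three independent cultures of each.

Most people would begin by measuring sod-3 and mtl-1, and here that is the right choice.

Question 1. When would that choice be unsafe, and does the concern apply to her?

It is unsafe in sensory mutants such as daf-10, which can need daf-16 for longevity without inducing either gene. Their signature may appear mainly as a fall in repressed targets. Her worms carry only a daf-2 mutation, for which the induced reporters are appropriate.

Question 2. How should she calculate the result?

She subtracts the mean Ct of several reference genes from each reporter's Ct to obtain ΔCt. She then subtracts the control's ΔCt and reverses the sign to obtain log2 fold change. She compares the mutant with wild type on empty vector, then RNAi with empty vector within the mutant, testing the ΔCt values across cultures.

Question 3. What would show that the batch works?

The reporters should be elevated in the mutant on empty vector and fall reproducibly with RNAi. If they do, she can use the batch.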